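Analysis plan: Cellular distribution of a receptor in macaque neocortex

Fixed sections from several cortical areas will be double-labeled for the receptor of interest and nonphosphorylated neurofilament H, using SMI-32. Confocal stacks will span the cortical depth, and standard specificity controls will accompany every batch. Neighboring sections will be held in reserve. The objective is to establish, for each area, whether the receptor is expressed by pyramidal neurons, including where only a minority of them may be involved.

**Primary criterion.** A finding of pyramidal expression will require both pyramidal morphology and overlap with an independent principal-cell marker. Pending both assessments, large double-labeled cells will be listed as "large SMI-32-positive neurons of undetermined type," with no provisional pyramidal designation.

**Rationale.** SMI-32 labels dendrites in a minority of large multipolar neurons that are likely to be interneurons. For a receptor restricted to interneurons, this minority could supply all observed colocalization. Specificity controls would still pass. Soma size will not serve as a criterion, because SMI-32 staining itself increases with size.

**Procedure.**

1. The entire receptor-positive population will be described. Predominantly scattered multipolar cells, together with negative pyramidal neurons, will raise suspicion that any exceptions are interneurons.
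2. Double-labeled dendrites will be traced to their cell bodies. Pyramidal morphology is defined as a pyramidal soma with a dominant, pia-directed apical dendrite. Cells with several comparable radiating dendrites will be scored as multipolar. Unconnected processes will remain unclassified.
3. Reserve sections from each area will be labeled for the receptor and neurogranin, where true pyramidal expression is expected to recur.
4. The receptor antibody and protocol will be held constant. Any substitution required by host species must be shown to detect the large cells, since reduced sensitivity could conceal colocalization.
5. GAD67 and parvalbumin will be assessed, together with SMI-32 where feasible. Absent somatic GAD67 will be treated as inconclusive.

**Reporting.** Agreement of steps 2 and 3 will yield either "pyramidal" or "multipolar neurons, probably interneurons," according to its direction. Discordant findings will be reported as unresolved. Only directly labeled cells will be termed GABAergic.

**Limitations.** The concern rests on sparse qualitative evidence from prefrontal and cingulate cortex, and the frequency of such cells is unknown. Each area will therefore be judged separately, with pyramidal expression remaining a possible outcome. The shape criteria will not be extended to subcortical nuclei.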